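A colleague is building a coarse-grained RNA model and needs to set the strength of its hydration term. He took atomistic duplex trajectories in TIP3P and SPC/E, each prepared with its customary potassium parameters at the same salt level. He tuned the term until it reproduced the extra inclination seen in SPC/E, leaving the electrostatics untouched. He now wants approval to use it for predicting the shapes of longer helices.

Approval should wait, because his hydration term has probably absorbed an ion effect. Even at identical salt levels, SPC/E's customary K⁺ tends to crowd the phosphates and major groove more, raising inclination. He should rerun each water with the opposite ion set, preserving box size and ion numbers, and count cations within approximately 3.5 Å of RNA to check that binding tracks the parameters. He should then compute SPC/E minus TIP3P inclination separately for each ion set and average the two. That water-only difference is his fitting target, and it may be half the original gap or less.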